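**Study guide: overtreatment**

An implant designer would expect a thicker water-attracting coating to give better protection against scarring. Yet a thick polymer layer on a hydrogel can provoke more scar than none, probably because it is rough, while a very thin, smooth one protects.

Likewise, detergent is customarily used to free nuclei for sequencing. In frozen shrimp digestive gland, thawing has already freed them, and detergent can wreck them, probably by attacking them directly. Both treatments overshoot, although by different routes.

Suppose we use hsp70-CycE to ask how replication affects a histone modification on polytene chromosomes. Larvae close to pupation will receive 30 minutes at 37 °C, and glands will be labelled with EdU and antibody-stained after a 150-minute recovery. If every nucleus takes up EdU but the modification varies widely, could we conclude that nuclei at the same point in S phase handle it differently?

This plan also takes a strong treatment on trust, and its costs may hide behind apparent success.

| Case | Strong treatment | What suffers |
|---|---|---|
| Implant | Thick coating | Tissue acceptance |
| Shrimp | Detergent | Intact nuclei |
| Gland | 37 °C | Synchrony |

The conclusion would not follow. These nuclei will be at mixed stages, so an orderly change through S phase could pass for individual variation.

Unlike detergent, heat cannot be omitted, since it induces the transgene. It must be reduced. The standard 37 °C delays and disperses entry, probably because cells escape a transcription block at different times. Keep the late larvae, whose natural S phases have largely finished, and pulse for 30 minutes at 35 °C. Dissect at 70–90 minutes, and confirm matching early EdU patterns before comparing the modification.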